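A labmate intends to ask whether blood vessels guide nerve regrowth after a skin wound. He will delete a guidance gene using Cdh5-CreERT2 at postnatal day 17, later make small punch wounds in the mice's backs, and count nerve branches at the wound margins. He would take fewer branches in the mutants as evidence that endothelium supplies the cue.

That conclusion skips a second possible source. With this induction, the driver also recombines in the perineurial cells enclosing back skin nerves, so their sheaths will be targeted before any wound is made. He should ascribe poor regrowth to "Cdh5-expressing cells".

To go further, he should isolate reporter-positive, CD31-negative cells and determine whether they normally express the guidance gene and lose it after tamoxifen. If it is silent or retained there, his endothelial interpretation stands. If it is expressed and lost, he should repeat the wounding with an endothelial driver shown to leave those cells untouched.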